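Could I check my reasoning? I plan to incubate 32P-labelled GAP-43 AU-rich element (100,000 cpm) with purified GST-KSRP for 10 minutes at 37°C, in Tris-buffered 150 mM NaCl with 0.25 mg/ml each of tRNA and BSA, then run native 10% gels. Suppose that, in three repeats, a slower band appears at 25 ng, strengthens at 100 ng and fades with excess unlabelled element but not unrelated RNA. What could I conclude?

On entering the tube, the labelled RNA meets near-physiological salt, a great excess of tRNA and a little GST-KSRP. At roughly 100 kDa, 25–100 ng of fusion gives about 10–50 nM in an assumed 20 µl. The RNA should encounter protein within seconds, and ten minutes allows ample binding with little time for degradation.

Could it be caught by the GST portion instead? The tag would have to hold this element despite the tRNA and ignore the unrelated competitor. GST has no such recognised activity, whereas KSRP carries four RNA-binding KH domains. A GST-only lane is a reasonable formality, but is very unlikely to change the reading.

During loading and electrophoresis, the complex loses its surrounding free protein, and the RNA may let go, although the gel matrix favours recapture. Such losses would weaken or smear the band and could not create a selectively competed one. RNA in the slower band has therefore remained in the bound state of interest.

The result would support direct, dose-dependent and sequence-selective binding of recombinant KSRP to the GAP-43 AU-rich element in vitro. It would not by itself establish an affinity, binding within neurons or an effect on mRNA stability.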